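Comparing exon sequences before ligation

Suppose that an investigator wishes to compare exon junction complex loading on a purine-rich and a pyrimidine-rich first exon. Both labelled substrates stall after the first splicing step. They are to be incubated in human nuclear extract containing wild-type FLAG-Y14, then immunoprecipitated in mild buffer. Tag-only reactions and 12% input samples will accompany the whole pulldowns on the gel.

A hasty verdict would wrongly dismiss these bands as inflated because the RNA is stalled and the buffer mild. That problem arises with eIF4A3 as bait, which recovers stalled RNA lacking a deposition site unless 1% Empigen BB is included.

Here the bait is wild-type Y14. It does not recover such RNA even in mild buffer, so its signal already depends on the site. The investigator should keep the planned buffer, omit crosslinking, and compare loading on the two exons as (pulldown − tag-only background) ÷ input signal × 0.12.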